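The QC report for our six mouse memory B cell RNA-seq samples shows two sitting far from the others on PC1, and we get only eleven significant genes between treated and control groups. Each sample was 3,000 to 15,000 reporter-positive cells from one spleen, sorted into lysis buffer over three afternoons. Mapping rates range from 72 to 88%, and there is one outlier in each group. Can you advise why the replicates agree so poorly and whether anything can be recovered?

My best bet is that the outliers are low-complexity libraries from your smallest sorts. Plot PC1 against cell number, genes detected and sort day to separate these causes.

1. Low input or degradation gives fewer genes, high duplication or 3′ bias. Exclude samples only on such technical evidence, as deeper sequencing won't rescue them.

2. A batch effect is likely if both share an afternoon. This is recoverable by adding sort day to your DESeq2 design.

3. Contamination shows in PC1 loadings, particularly plasma cell genes like Jchain and Xbp1. Remove immunoglobulin genes and rerun, though this only partly helps.

Two per group is exploratory, so try ranked gene set testing. The treatment effect may also simply be small. If repeating, sort equal cell numbers from five mice per group, balanced across days. If you use Aicda-cre, naive cells labeled during development could dilute the effect. This varies between labs, so check transitional cells and, if their labeling approaches that of mature cells, also require switching or memory markers.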